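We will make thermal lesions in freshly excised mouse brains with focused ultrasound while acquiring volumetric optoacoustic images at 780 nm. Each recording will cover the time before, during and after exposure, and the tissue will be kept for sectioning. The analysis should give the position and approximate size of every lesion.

Mapping the greatest brightening is customary, but can miss the core, whose signal rises and then drops mid-exposure while its surroundings sometimes gain more. We will instead average concentric shells around the focus and find those whose heating curve is interrupted before switch-off, including plateaus.

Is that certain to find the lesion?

No. Results differ between labs, and the estimate is coarse and often too small. We will first compare traces with histology, including a harmlessly warmed site, and adopt the shell estimate only if downturns and lesions go together.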